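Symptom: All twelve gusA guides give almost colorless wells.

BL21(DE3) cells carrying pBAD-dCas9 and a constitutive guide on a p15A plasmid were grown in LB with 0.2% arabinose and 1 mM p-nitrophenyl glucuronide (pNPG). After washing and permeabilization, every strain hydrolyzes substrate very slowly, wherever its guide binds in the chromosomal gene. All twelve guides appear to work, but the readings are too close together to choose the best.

Remedy: Regrow the cultures with pNPG and no arabinose, and make that your standard condition. At 0.2%, arabinose itself suppresses GusA, probably through catabolite repression, and normalizing to a sugar-matched control cannot reopen the compressed range. Basal pBAD expression can provide enough dCas9 for roughly 100-fold repression.

Leak varies between systems, so confirm that pNPG raises no-guide activity about 100-fold and that good guides largely cancel the rise. If none does, increase arabinose from very low concentrations, rejecting any that lowers the no-guide signal.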